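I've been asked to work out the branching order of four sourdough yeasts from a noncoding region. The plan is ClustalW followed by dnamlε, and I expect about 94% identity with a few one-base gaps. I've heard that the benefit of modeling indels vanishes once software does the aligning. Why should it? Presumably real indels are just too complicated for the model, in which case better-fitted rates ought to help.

My explanation can't be sufficient. The benefit vanishes even in small simulated families that obey the model perfectly. With true alignments at this identity, dnamlε finds the right branching order more often than treating gaps as missing does. After ClustalW, it does no better, and sometimes a little worse. That pins the loss on alignment error, so tuning rates doesn't address its source.

I can be less definite about what the errors do. Perhaps ClustalW stacks bases with no common ancestor in one column, and the model then has to invent a history for them. I'll keep that as a hunch.

Real yeast DNA needn't behave just like simulated DNA, but I have no grounds to expect a gain. To justify counting gaps, I would simulate a few hundred families matching our length, divergence, gap sizes and likely tree, remove the gaps, and realign with ClustalW. Then dnamlε would have to recover more true trees, by a margin beyond sampling error.

Nobody needs relative branch lengths here, so I'll run the yeasts with gaps as missing.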